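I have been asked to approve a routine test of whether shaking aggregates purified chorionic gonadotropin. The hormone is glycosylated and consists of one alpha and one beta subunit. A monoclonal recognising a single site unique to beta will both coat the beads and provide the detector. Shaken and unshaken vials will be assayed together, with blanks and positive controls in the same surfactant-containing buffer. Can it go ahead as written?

Surfactant interference is the obvious objection, but the blanks and positive controls share the buffer and would reveal it.

My own hesitation is over pairing an antibody with itself when the native protein has more than one chain. An intact molecule can then bridge bead and detector and pass for an aggregate. This is probably what lifts healthy plasma readings when DO-1 both captures and detects p53.

Such a bridge needs the epitope to occur twice within the normal molecule. Every p53 subunit carries it, whereas this hormone's two chains differ and only beta is recognised. A captured heterodimer has used up its only site. Specific signal requires at least two beta chains in one particle, which is the sort of association we want to find.

I will approve the plan unchanged and compare shaken with unshaken vials as usual.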